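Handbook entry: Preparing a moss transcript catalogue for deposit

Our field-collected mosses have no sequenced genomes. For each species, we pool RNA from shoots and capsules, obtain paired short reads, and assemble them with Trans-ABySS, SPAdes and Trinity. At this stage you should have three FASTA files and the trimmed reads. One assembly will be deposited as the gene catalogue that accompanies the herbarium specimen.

1. Run both RSEM-EVAL and TransRate with matching reads and length cutoffs. Using either alone largely preselects the winner: RSEM-EVAL rewards completeness while tolerating duplication and misassembly, whereas TransRate rewards lean, correct contigs while tolerating fragments.
2. Compare the rankings yourself, since experience varies among labs. They may agree or nearly reverse.
3. Count complete BUSCOs, duplicated BUSCOs and proteins nearly spanned by single contigs, which separates recovery from redundancy.
4. Drop clearly fragmented or incomplete candidates. Among similarly complete ones, deposit the least redundant, reporting both scores so users see the trade-off.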